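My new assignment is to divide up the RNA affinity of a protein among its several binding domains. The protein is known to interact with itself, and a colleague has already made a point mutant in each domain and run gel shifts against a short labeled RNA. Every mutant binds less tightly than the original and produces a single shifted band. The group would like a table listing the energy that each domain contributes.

Before making that table, I need to know how many proteins each band holds. Losing one domain's grip can leave a self-associating protein in a bigger, slower complex, probably a multimer, so one band doesn't prove one copy. I'll measure every variant's complex, wild type included, by gel filtration at three or more protein concentrations across its transition, watching for increasing mass. Where compositions match, RT ln[Kd(mutant)/Kd(wild type)] gives my table entry. Where they differ, that number also reflects assembly, and I'll list only apparent Kd and size.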